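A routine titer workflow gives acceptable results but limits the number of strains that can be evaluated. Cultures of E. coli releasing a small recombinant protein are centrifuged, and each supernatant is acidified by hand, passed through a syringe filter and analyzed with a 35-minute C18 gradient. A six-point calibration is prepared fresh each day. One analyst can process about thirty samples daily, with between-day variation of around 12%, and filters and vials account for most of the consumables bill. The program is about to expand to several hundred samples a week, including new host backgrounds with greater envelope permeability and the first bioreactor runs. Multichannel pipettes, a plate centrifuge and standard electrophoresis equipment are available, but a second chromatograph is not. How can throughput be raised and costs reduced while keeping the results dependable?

Move preparation into 96-well plates, shorten the gradient, and use gels to screen strains and cross-check the HPLC.

First check the acid step, which can make the best strains look poor. Leakier hosts and dense cultures release protein and DNA that can drag product down. Very leaky hosts also shed membrane vesicles that may hide product from HPLC, even in reactor runs of a strain that assays well in plates. For each new host, medium and scale, compare untreated supernatant, acid supernatant and pellet, heated in SDS, on a gel with standards. Look for 80 to 120% recovery of a spike added before acidification, but also require HPLC to match the untreated sample's gel titer, since free spike cannot test extraction from vesicles. If product precipitates, dilute first or try 6 M urea, which may not open vesicles. Report gel titers until the methods agree.

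Pellet cells at 3,000 to 4,000 g for 15 minutes, reserve some untreated supernatant, transfer and acidify by multichannel, spin again and inject from a sealed plate. A guard column and inline frit usually replace syringe filters. Use filter plates if pressure climbs, or vial inserts if the autosampler cannot take plates.

A 50 mm C18 column with a narrow gradient around the product should give 6 to 8 minute cycles, or a plate overnight. Compare about thirty samples by both methods before switching.

Freeze single-use calibrants from one batch, which should also reduce daily variation. Inject a control every 12 to 20 samples, recalibrate if it drifts over 10%, and grow a reference strain on every plate.

If HPLC remains limiting, rank untreated supernatants on gels with standards (Tricine below about 15 kDa) and inject only the best quarter.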